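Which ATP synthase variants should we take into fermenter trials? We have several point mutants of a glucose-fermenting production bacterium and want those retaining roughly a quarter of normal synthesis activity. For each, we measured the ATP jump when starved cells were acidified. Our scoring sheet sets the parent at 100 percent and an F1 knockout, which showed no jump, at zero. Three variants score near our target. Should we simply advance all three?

Check your zero before choosing. An F1 knockout can stop responding because starvation leaves it unable to make much ATP by any route, including fermentation. Cells that lack FO but still ferment can give a real jump after acid. A variant scoring a quarter on your scale could therefore have no functioning synthase at all.

Rerun the parent and candidates with both an F1 and an FO deletion. From every starved batch, give one aliquot acid, one a mock addition and one 5 mM glucose. Define R as the ATP change per biomass minus the change in the mock.

Look at glucose before scoring anything. A strain that falls well short of the parent cannot set the zero, and a candidate that does so cannot be ranked reliably. Which deletion passes may depend on your organism.

With a passing deletion, rescore the acid responses as 100 × [R(variant) − R(deletion)] / [R(parent) − R(deletion)]. These scores remain provisional, since the source of any residual jump is unknown. If both deletions fail, do not select variants with this assay.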